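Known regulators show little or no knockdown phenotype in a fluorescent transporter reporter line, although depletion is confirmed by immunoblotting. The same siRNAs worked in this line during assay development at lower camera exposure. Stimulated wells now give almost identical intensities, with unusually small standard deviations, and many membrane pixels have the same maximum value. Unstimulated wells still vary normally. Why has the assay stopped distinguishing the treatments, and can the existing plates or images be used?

The camera is almost certainly saturating. At the higher exposure, bright membrane pixels hit the detector's ceiling, so full and reduced responses record the same value. That also explains the tiny standard deviations and why the dimmer, unstimulated wells behave normally.

Confirm by checking the raw histograms for a spike at the maximum, such as 4095 or 65535, then imaging a few control and knockdown wells at the original exposure.

- Fixed plates kept cold and dark can probably be reimaged. Use fresh fields if bleaching is a concern, and check that known regulators separate again.
- Live plates will generally need repeating, because the stimulation time point has passed.
- Saturated images cannot be rescued by rescaling, and excluding clipped pixels biases the result. Unsaturated basal images and nuclear counts remain usable. If only the exports are clipped, reanalyse the raw files.

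Set the exposure so that the brightest stimulated membranes reach about 60 to 70% of the camera's range, leaving room for knockdowns that increase the signal. Use that setting for both basal and stimulated wells, and add an automatic flag for fields with more than about 0.1% saturated cell pixels. Treat every negative result from the affected runs as untested until it has been reimaged or repeated.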